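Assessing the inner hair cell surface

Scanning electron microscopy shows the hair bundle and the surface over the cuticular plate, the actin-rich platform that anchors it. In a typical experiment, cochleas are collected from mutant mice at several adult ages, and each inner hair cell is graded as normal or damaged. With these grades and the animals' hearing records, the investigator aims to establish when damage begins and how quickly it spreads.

Every age needs its own wild-type standard, matched for strain and cochlear position, because maturity and good hearing do not guarantee a stable surface. In FVB/NJ mice, healthy plates can become larger and knobbed by roughly four months, which a young standard would misread as progressive damage. This is documented in a single colony, so check your own. Derive grading criteria from the matched controls, and resolve doubtful bulges by transmission electron microscopy of radial sections. An older normal plate stays dense throughout, while a diseased one may be interrupted or displaced.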